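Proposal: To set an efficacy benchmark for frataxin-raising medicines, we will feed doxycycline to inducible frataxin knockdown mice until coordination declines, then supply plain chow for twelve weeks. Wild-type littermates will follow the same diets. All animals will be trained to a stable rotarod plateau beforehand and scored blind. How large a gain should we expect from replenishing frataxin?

Review: Practice effects are the obvious concern, but training to a plateau deals with them. My concern is that the step which releases the gene also ends a chemical exposure. A chemical that healthy animals tolerate can harm compromised ones, so its removal may bring a gain that no healthy control reveals.

Here doxycycline, which inhibits mitochondrial translation, is being taken away from mice with already impaired mitochondria. The benchmark could therefore be too high, and useful medicines rejected for missing it. The interaction is inferred and other laboratories' results are mixed, so I cannot predict its size. The applicants should check for it.

They should take their estimate from restoring frataxin while doxycycline continues. Randomize impaired mice to an AAV carrying shRNA-resistant frataxin or to empty vector, at a dose piloted to approach normal expression without overloading the heart. Retain withdrawal as a comparison, and measure protein in nervous tissue, heart and muscle. Any gain seen only on plain chow should stay out of the benchmark.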